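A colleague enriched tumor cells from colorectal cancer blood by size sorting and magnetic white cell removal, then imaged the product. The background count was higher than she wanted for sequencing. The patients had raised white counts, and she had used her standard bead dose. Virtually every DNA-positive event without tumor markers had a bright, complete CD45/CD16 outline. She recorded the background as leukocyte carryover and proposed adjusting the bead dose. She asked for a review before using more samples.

Keep the leukocyte assignment and go ahead with the bead titration. Split a fresh sample, run the current dose alongside higher doses scaled to the input white count, and hold mixing and incubation constant. For each condition, divide the remaining CD45/CD16-positive count by the milliliters of blood processed. Spike a known number of cultured tumor cells into parallel aliquots, and choose the lowest dose that gives acceptable purity and recovery.

A different reading would be needed if many events carried DNA but neither tumor nor leukocyte markers. After this kind of enrichment, such events are often bare nuclei, which sort with cells but lack the surface antigens that beads and antibodies recognize. They call for a concanavalin A stain, and extra beads would not be expected to remove them.

Here, virtually every background event has a complete CD45/CD16 outline. That shows a cell surface and identifies the lineage, leaving no substantial unexplained population. Adding a lectin would not change her decision. Incomplete depletion is the appropriate thing to address.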